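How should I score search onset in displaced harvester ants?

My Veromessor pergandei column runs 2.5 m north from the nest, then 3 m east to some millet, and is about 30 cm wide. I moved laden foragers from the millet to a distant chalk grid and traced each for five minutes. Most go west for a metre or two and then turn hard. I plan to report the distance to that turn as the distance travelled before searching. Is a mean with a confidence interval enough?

Check first whether they head south after turning. Your homeward route goes west and then south, and this species can make that switch on strange ground with no trail. You could be labelling the second half of the trip home as search.

Turning short of 3 m doesn't rule this out. Expect a switch at roughly 40–80% of the distance to the corner, and rely on direction instead.

Put release at (0, 0), with east and north positive. The corner would then be at (−3, 0) and the nest at (−3, −2.5). Your inbound bearings are 270° and 180°, each with a tolerance of ±arctan(half-width/length), or about ±3°.

Your five-minute traces should be long enough. Break them wherever a turn exceeds 60° and persists for at least 20 cm, and measure every piece from its own beginning. For each successive piece, calculate Rayleigh's Z = nr² across your n ants, with r = √[(mean sine)² + (mean cosine)²].

If second pieces point everywhere, your plan is reasonable, provided you have enough ants to detect clustering. If they cluster, see whether the mean's 95% confidence interval matches either leg or the direction to the corner, nest or release point. South supports retracing, while a return towards release suggests backtracking. Report a direction matching nothing as unexplained. Then test the third pieces, where search may really start.

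Also separate "south" from "towards home". For an ant turning at (−1.5, 0), the nest lies at atan2(eastward offset, northward offset) = atan2(−1.5, −2.5), or about 211°. Do this for every ant and compare with the observed headings using a paired circular test.

If you want the cause, add two treatments before displacement. Hold ants from the millet at the corner for 20 seconds, and make others walk the first 1.5 m homeward twice. Switching only after the walk points to path-integration state. Few colonies have been examined, so repeat with another nest.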